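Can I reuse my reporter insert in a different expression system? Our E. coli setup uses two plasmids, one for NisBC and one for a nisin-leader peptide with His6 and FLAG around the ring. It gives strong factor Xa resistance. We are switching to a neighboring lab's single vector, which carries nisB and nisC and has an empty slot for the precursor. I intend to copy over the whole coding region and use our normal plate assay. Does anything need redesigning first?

Keep the insert as it is and go ahead with the cloning. Tags need reconsidering when the synthetase changes, because they form part of what the enzyme must modify. For instance, acidic FLAG can prevent cyclization on moving to ProcM, and the more neutral HA can rescue it. Your new vector still encodes NisBC, and you already know that those enzymes accept this exact peptide. An HA version would be unnecessary work.

Sequence the finished plasmid, then express it alongside your old system as a positive control. Divide each sample into a factor Xa digest and a mock digest, capture through one tag, and read the other. Multiply the ratio of digested to mock-digested signal by 100 to get percent resistance. Include your usual background controls, with the synthetase omitted and each ring-forming residue changed to alanine.

If resistance is comparable between the systems and well above background, carry on with the single vector. If it drops, look at NisB and NisC expression and the induction conditions, since the new arrangement may alter the balance of enzyme and precursor.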